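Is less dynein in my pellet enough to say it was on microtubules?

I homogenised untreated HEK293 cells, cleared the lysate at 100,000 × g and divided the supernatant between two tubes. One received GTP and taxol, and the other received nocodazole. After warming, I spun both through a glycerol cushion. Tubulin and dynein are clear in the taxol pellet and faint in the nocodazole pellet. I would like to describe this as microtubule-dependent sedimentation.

Yes, that is the right reading. Dynein becomes misleading when living cells receive nocodazole and are then extracted on the dish. Their nuclei stay in the sample, and recruitment to the nuclear envelope can raise dynein even as tubulin falls. You added the drugs to a high-speed supernatant, so the nuclei were already gone and that route into the pellet is absent.

Quantify it in the ordinary way. Run matching proportions of supernatant and pellet, keep the bands within the linear range, and calculate pellet/(pellet + supernatant) for dynein in each tube. Subtract the nocodazole fraction from the taxol fraction to estimate the share that sediments because of microtubules. The nocodazole tube accounts for aggregation and carry-over, provided little tubulin pellets there.

Repeat with independent lysates, check that total recovery is similar between tubes, and show the tubulin blot alongside. You can then report that dynein co-sediments with microtubules. Because the extract contains many other proteins, this experiment alone does not establish that the contact is direct.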